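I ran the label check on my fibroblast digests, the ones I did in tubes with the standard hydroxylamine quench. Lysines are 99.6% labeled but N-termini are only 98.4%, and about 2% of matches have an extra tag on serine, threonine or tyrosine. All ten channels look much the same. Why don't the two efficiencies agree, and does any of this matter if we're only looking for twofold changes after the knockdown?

Your labeling is fine, and none of this will get in the way of seeing twofold changes.

The two efficiencies differ because the amines differ. Lysine's amine is a strong nucleophile on an exposed, flexible side chain, while N-terminal reactivity depends on the first residue, and some are hindered and slow. A gap of about one percentage point is routine. Extra tags on serine, threonine or tyrosine are a normal side reaction that hydroxylamine mostly reverses, and 2% remaining is low.

What could distort ratios is one channel labeling differently from the others, and yours agree. Small losses shared by all ten channels cancel in the ratios, so I wouldn't relabel or quench again.

Go ahead and pool, adjusting volumes from the summed reporter intensities if needed, then desalt. For the main search, set TMT as fixed on lysines and peptide N-termini, and leave out the extra tags, which enlarge the search for little gain.

The bigger influence on your result is co-isolation, which can make a true twofold change look smaller in MS2 data. Use a narrow isolation window of about 0.7 m/z, and fractionate or use SPS-MS3 if available. Judge hits by replicate statistics rather than a strict twofold cutoff, and check the knockdown target first as your positive control.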